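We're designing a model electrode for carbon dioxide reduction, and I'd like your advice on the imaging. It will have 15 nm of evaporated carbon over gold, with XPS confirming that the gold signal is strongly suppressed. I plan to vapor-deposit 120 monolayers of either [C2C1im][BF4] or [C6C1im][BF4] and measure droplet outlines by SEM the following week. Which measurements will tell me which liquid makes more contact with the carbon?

Use the wetted area fraction, but first establish that the surface is still carbon. Your XPS describes it only before dosing. On indium tin oxide, evaporated carbon can open or detach after imidazolium liquids are added. The support for that is descriptive SEM imaging, and nobody can yet say whether it carries over to gold and your liquids, so test each one.

1. Prepare dosed coated gold, dosed bare gold, and coated gold handled identically without liquid. Store them for the same week.
2. Inspect gaps, pinholes and edges at high magnification, looking for the bare metal's texture and small droplets within gaps.
3. Verify suspicious patches by AFM step heights or a stronger gold XPS signal. Liquid can conceal that signal, and SEM cannot see under droplets.
4. If both coated samples have openings, fix the coating or handling. If only the dosed one does, deposit less and image again.

Dose changes droplet formation too, so choose one that the coating survives with both liquids. Compare wetted areas at that dose, omitting edges and damaged patches.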